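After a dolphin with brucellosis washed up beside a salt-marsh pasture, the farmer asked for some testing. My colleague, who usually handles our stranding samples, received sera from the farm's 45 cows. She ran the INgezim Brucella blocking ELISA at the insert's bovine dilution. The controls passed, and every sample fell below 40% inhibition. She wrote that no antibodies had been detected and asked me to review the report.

Inhibition readings arise when something in serum keeps the kit's antibody from binding its antigen. With dolphin serum at livestock dilutions, that can happen without Brucella exposure, which is why dolphins are provisionally tested at 1:20. These sera, however, came from cows, and the bovine dilution and cut-off were validated for exactly that species. The nearby stranding does not alter how cattle serum behaves in the well. My colleague used the right settings and read them correctly, so I approved her report as written, with no further titration.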